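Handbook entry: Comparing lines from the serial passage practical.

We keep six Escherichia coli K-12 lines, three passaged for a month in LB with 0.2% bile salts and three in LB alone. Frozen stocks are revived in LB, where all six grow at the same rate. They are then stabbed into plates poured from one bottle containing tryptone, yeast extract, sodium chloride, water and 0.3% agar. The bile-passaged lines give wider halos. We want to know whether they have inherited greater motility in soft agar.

1. Read the plate recipe. Bile salts in the gel, even at 0.1%, can soften 0.3% agar and widen halos without any change in the cells. Here every plate comes from one bile-free bottle, so all lines meet the same gel. Compare halos as usual, with no agar adjustment.
2. Inoculate equal volumes at the same density and growth phase, so that no line has a head start. Include the ancestor to show which lines have changed.
3. Incubate the plates together and measure diameters at several times before the halos approach the rim. The slope of radius against time gives the expansion rate.
4. Average replicate plates within each line, then compare the two groups. The line is the independent unit because each was passaged separately.
5. Report consistently faster expansion as an inherited increase in soft-agar motility, since growth rates match. Bile-free plates can miss a temporary response that fades after bile is removed, but your question concerns a lasting change, so these plates suit it.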